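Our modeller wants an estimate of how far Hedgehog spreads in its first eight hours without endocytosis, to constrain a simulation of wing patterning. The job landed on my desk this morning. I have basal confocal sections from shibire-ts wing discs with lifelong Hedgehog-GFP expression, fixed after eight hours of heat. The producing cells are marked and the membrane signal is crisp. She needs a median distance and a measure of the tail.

Where Hedgehog accumulates under a block depends on its expression history. These basal outlines may include old protein, while freshly induced Hedgehog forms apically biased puncta without basal buildup. Fitting them could pass off an existing gradient as eight hours of spread.

I need Gal80ts discs with Dynamin restored in the source, shifted from 18°C to 32°C to start expression and the block together. From full-depth stacks, thresholded against uninduced discs, I will measure each particle's shortest three-dimensional distance to the source. She will get per-disc medians and 90th percentiles.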